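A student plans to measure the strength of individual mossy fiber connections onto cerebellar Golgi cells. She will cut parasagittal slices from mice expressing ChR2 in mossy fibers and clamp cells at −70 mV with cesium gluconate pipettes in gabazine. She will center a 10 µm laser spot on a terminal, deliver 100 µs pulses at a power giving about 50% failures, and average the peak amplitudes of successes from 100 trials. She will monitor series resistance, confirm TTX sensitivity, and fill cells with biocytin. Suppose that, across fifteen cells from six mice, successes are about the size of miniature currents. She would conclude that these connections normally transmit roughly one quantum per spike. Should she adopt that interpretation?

I first want to know what a failure means here. If the light triggers a full spike on half the trials, the successes could fairly represent the connection. But a brief flash on a terminal could also produce a local, graded depolarization that occasionally releases a vesicle. Turning down the power would then lower release probability itself, an effect seen in some labs' experiments but not in others.

That possibility makes the result potentially circular. With independent release at many sites, 50% failures implies roughly 0.7 quanta per trial, or about 1.4 per success. Even a powerful connection would look nearly uniquantal once tuned to that failure rate, and it would do so consistently across all fifteen cells. TTX sensitivity is some reassurance, but sodium channels can amplify a local depolarization without producing a normal propagating spike. Series resistance and biocytin tell me nothing about the presynaptic waveform.

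Could the light instead exaggerate release through prolonged depolarization or calcium entry through ChR2? It could, but that would not explain small responses. Dendritic filtering concerns me less because it attenuates both evoked and miniature currents, although some miniatures come from granule cells, making them an approximate yardstick. Gabazine could also favor indirect excitation through granule cells, but those events should arrive later and be recognizable in her existing traces.

I would not adopt the interpretation yet, because I am fairly sure this design cannot distinguish a weak connection from weak activation. My one change would be to move the spot onto the parent axon, well away from the terminal, and step up the power, lengthening the pulse if necessary, until short-latency responses reach a stable plateau. An abrupt threshold followed by constant mean amplitude would support reliable spiking in one fiber. If the plateau response, averaged with failures included, is still about one miniature, her conclusion becomes reasonable for these slice conditions.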